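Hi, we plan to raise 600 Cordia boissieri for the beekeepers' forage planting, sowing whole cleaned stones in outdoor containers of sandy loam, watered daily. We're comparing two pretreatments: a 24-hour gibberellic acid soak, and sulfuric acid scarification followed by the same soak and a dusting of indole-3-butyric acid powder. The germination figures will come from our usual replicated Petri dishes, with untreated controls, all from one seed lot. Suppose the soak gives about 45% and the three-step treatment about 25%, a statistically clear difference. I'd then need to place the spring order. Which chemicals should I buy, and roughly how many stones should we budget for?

At 45%, I need about 1,330 stones for 600 germinants, and at 25% I need 2,400, provided germination is scored per whole stone. Some stones may yield extra seedlings, but I won't count on them. Replication and a single lot dispose of chance and seed quality as explanations, so my question is whether the ranking carries over to containers.

Both treatments get gibberellic acid, leaving the acid and the auxin to explain the gap. Acid injury to embryos would follow the stones outdoors, but auxin exposure could change greatly. If I guess 10 mg of 0.3% powder per stone, each carries 30 micrograms of indole-3-butyric acid. Ten stones in a dish holding 5 mL could produce up to 60 mg/L, or about 300 micromolar. Even a tenth of that can strongly inhibit root elongation, and a protruding radicle is what I would be scoring.

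In a container receiving perhaps 100 mL daily, each stone meets 200 times as much water on the first day alone, followed by drainage and microbial breakdown over the weeks before emergence. The dish could therefore suppress germination through an exposure that largely disappears outdoors, hiding any benefit from scarification. My doses are guesses, but the disparity is large enough that it could erase or reverse a 20-point gap. I can't tell that from acid injury using these dishes.

I also need to allow for nursery losses. Assuming 70% of dish germinants would emerge and 80% of those survive, the soak yields about one plant per four stones.

I'd budget roughly 2,400 stones and buy gibberellic acid, which is needed either way, plus only trial quantities of sulfuric acid and auxin powder. Rejecting the three-step treatment now risks discarding the better method, so I'd compare both on about 100 stones each in replicated, daily-watered containers of the actual loam, and let emergence decide the remaining chemical order.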